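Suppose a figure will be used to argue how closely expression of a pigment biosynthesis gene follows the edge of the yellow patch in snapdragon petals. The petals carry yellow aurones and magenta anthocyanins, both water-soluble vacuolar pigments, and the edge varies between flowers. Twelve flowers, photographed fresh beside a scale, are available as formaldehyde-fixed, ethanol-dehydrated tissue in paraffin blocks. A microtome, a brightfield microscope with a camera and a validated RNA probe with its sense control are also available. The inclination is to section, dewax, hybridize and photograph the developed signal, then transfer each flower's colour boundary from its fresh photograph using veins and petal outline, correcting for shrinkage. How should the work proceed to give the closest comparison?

The comparison can only be as sharp as the placement of the colour edge, so how accurate is a transferred boundary? Petals are curved and shrink unevenly. If correction left a five percent error over two millimetres from a landmark, the edge would move 100 µm, or several cells. That could create or hide the very mismatch being examined. Would twelve flowers average it away? They would improve the mean offset, but the scatter would still mix alignment error with biology.

Could the section itself show the edge? Water-soluble pigments should leach during fixation and dehydration, but solubility does not guarantee complete extraction, and the two classes need not behave alike. Anthocyanins also lose colour near neutral pH, whereas aurones stay yellow, and some could remain trapped in the fixed cell contents. Would a trace be visible? Taking an illustrative 10 mM aurone and an extinction coefficient near 20,000 per molar per centimetre, a 10 µm section would have an absorbance of 0.2. A tenth of that still removes about five percent of violet-blue light, which a camera can detect along a row of cells.

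When would any remainder be lost? Dewaxing, rehydration, protease treatment and hot hybridization each offer another chance to extract it, and the developed stain could cover what survives. The best moment to look is therefore while sections are still in wax. Might the yellow have spread, or be fixation browning? Genuine pigment should be confined to epidermal cells on the side that was yellow in life, which is easy to check.

My choice is to photograph the sections in brightfield before dewaxing, then hybridize, rephotograph the same fields and overlay the images by their cell walls. I cannot be sure enough aurone remains, so try one block first, checking the yellow against its fresh photograph, and keep boundary transfer as the coarser fallback. Dewaxing without looking risks washing away the only cell-by-cell record of the edge.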